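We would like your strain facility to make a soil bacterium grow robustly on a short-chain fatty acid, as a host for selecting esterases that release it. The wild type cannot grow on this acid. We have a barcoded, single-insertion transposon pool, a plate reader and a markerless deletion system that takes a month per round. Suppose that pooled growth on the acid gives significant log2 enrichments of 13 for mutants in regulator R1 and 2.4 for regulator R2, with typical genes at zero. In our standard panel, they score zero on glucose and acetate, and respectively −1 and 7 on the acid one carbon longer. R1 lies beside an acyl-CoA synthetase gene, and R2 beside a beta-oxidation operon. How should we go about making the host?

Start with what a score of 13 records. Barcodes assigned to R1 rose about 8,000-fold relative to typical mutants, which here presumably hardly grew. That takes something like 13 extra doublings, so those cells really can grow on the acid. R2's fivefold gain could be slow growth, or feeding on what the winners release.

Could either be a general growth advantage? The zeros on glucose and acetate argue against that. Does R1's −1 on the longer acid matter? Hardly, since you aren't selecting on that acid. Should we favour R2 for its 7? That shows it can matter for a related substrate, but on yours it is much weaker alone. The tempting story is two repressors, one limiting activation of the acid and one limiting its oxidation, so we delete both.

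Does the gap between the scores argue against that story? Not really. If the two regulators restrict consecutive steps, an R2 mutant still can't activate much acid, so it should gain little however good its oxidation is. An R1 mutant can activate the acid but may oxidise it slowly. We don't know how long those extra doublings took, and against competitors that hardly divide, very poor growth is enough to win. No cell in this pool has lost both genes, so the screen cannot show what the pair would do.

Feeding on the winners' products might contribute to R2's 2.4, but it would not readily explain a 7 on the longer acid, where R1 mutants gain nothing. Together with the adjacent operon, that makes R2 a well-supported partner. The mechanism is still an inference, but there is a real risk that deleting R1 alone gives barely usable growth, and a negative result from R2 alone would not rule it out.

At a month per round, I'd make the double deletion now, alongside both singles, without waiting to see whether either works. Then run replicated plate-reader curves of those three and wild type on your acid and the longer one, comparing lag, rate and yield. The double is my expected host, unless a single matches it.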